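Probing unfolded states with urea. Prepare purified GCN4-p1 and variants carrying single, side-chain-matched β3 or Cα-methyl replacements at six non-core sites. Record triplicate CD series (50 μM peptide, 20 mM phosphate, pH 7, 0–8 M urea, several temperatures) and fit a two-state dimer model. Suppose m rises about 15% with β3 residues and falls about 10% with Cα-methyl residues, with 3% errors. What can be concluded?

The urea m value scales roughly with the surface area exposed on unfolding. With side chains matched, the natural reading is that β3 residues produce a more expanded, solvent-exposed unfolded state, while Cα-methyl residues produce a more compact or partly structured one. This fits their chemistry: a β3 residue adds a rotatable backbone bond, whereas a Cα-methyl group restricts the backbone toward helical angles. Errors of 3% on each value give about 4% on a comparison, so the rise is clear and the fall is more modest evidence, strengthened by recurring across sites.

Because m reflects a difference between two states, a distorted folded structure could also change it. The distortion would have to be substantial, though. A dimer of this size exposes very roughly 5,000 Å² on unfolding, so a 10–15% change corresponds to 500–750 Å², far more than a small adjustment around one added carbon per chain would supply.

The replacements also lie outside the core, leaving the residues that form the dimer interface intact. If a β3 residue loosened the fold, it would expose more surface beforehand and lower m, which is opposite to the observed change. Loosening could lower m for the Cα-methyl variants, but these residues favor helices and would have to unravel roughly a turn of each chain, at several different sites. A loss of that size would also be apparent in the folded CD baselines already collected. Folded-state distortion is thus a poor explanation for either trend.

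The unfolded-state interpretation holds. The results support a more exposed unfolded ensemble with β3 substitution and a less exposed one, plausibly retaining some local helix, with Cα-methylation. The percentages describe approximate changes in the surface exposed on unfolding, rather than changes in chain dimensions.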